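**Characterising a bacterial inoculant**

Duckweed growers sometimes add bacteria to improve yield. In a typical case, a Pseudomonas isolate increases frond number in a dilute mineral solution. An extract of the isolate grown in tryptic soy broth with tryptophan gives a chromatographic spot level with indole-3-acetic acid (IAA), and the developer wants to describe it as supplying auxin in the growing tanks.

Assay cultures grown in the tank solution beside broth cultures, each with and without tryptophan, and confirm that the cells grow. Rich media can overstate production: Trichoderma that makes IAA in broth can yield none detectable in plant medium despite added tryptophan. Whether this bacterium behaves similarly needs this direct check. Because other metabolites can co-migrate, require matching position and stained colour, strengthening with tryptophan, and extract activity in an auxin reporter. A broth-only positive leaves the claim unsupported, without excluding trace or plant-induced production.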